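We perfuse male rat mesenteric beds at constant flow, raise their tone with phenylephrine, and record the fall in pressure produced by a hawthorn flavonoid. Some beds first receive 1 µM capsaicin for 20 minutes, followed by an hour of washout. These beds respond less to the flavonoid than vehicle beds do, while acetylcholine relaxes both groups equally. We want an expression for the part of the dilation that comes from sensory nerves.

As rough bookkeeping, write the flavonoid response as S + N + R, for sensory nerves, endothelial nitric oxide (NO) and the remainder. Capsaicin removes S, but the calcitonin gene-related peptide it releases also suppresses a fraction f of N. Therefore:

Vehicle response − capsaicin response = S + fN.

After an hour, f can approach one. Acetylcholine conceals this because prostanoids replace its NO component and hyperpolarization continues.

To expose the loss, remove both supports. In companion beds, perfuse 10 µM indomethacin for 15 minutes and maintain it, contract with 70 mM KCl replacing equimolar sodium, and give 100 nM acetylcholine for one minute. Test before treatment and at the flavonoid's dosing time, alongside vehicle controls. Weaker relaxation with an intact response to the NO donor SNAP (300 nM, two minutes) indicates an endothelial deficit.

To estimate S, make N zero in both groups. Repeat the flavonoid comparison at matched phenylephrine tone with indomethacin and 100 µM nitro-L-arginine, given for at least 45 minutes. A remaining difference supports nerves. If none remains, NO loss could explain the original result, although nerves and NO might act in series.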